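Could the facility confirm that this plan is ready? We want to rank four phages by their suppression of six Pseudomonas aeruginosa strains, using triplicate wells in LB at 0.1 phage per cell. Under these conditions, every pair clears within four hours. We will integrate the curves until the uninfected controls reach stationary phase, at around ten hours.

We checked your stopping point, because any deadline can make a slow performer look incapable. Some phages, including certain jumbo phages, lyse only after the control plateaus, and your cutoff would score them as inactive. That is why we screen unknown pairs over 24 hours and report speed separately.

For that error to arise, however, some pair must still be waiting to lyse when the integration ends. All of yours clear with about six hours to spare, so there is no latecomer to overlook. Send the plates as planned, and we will calculate the conventional index up to stationary phase.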